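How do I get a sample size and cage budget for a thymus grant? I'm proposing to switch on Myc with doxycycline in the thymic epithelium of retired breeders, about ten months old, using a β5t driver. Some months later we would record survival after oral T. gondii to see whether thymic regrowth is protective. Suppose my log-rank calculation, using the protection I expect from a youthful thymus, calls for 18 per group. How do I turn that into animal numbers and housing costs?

Your 18 means mice with regrown thymi, so budget for at least 54 induced transgenics. After a two-week pulse at that age, only about a third regrow. Those get through the acute infection, while the others die like aged controls. Eighteen unsorted carriers would leave you underpowered, and selecting by reporter won't rescue that, because labeling is similar in both.

Add an uninfected pilot with treated littermates to measure your colony's response fraction and calibrate ultrasound volume against thymic cell counts. Use more than 1.5 times mean aged-control cellularity to define enlargement, and check how often the scan gets it wrong. Your minimum induction number is then 18 divided by that fraction, plus a margin for chance and age-related losses.

Housing is cages multiplied by days and the daily rate, and it must cover the whole cohort through the 3–6 month wait. Include a scan for every mouse before infection, since the parasite shrinks the thymus within days. Write the budget around four analysis groups: enlarged transgenics, unenlarged transgenics, doxycycline-treated aged littermates and young controls.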